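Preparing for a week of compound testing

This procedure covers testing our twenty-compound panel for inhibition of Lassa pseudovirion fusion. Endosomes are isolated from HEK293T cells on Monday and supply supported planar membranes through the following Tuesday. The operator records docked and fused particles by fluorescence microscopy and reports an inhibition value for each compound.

Membrane stocks usually go into the −80 °C freezer, but frozen endosomes can yield abnormal bilayers that still dock virus while fusion fails.

1. Hold endosomes at 4 °C from isolation onward, because freezing can cost the entire batch.
2. Finish within two weeks, since longer storage is untested. Expect roughly 25% less fusion by then, although this estimate is tentative.
3. Confirm a smooth membrane and vehicle fusion daily, because docking conceals the damage.
4. Compare compounds with that day's vehicle, so that aging does not resemble inhibition.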